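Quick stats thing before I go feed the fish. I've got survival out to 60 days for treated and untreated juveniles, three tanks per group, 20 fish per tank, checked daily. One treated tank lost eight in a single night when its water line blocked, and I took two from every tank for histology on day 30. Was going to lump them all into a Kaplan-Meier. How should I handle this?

Kaplan-Meier is fine for the plot, but censor those removals and account for tanks in the test, since tankmates aren't independent.

1. Enter one row per fish, with tank, treatment, last day and whether it died or was censored.
2. Censor the histology fish at day 30 and survivors at day 60. This assumes you sampled at random, so flag it if you picked sickly ones.
3. Censor the eight blockage deaths at their last check alive, provided the failure clearly explains them. I'd censor their tankmates then too, because the stress could affect later survival.
4. Plot the pooled curves with individual tanks faintly behind them, which quickly shows whether one tank drives the result.
5. Assuming treatment was given by tank, your replication is three per group, so an ordinary log-rank test can overstate the evidence. Fit a Cox model with a random tank effect (coxme in R) and report the hazard ratio and confidence interval, treating both cautiously with only six tanks.
6. Repeat with the blockage counted as deaths, with its survivors followed to the end, and with that tank excluded. Report the incident and whether the conclusion changes.

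If deaths are too few for a stable model, show each tank's survival and keep it descriptive. If the conclusion hinges on the blocked tank, repeat with more, smaller tanks.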